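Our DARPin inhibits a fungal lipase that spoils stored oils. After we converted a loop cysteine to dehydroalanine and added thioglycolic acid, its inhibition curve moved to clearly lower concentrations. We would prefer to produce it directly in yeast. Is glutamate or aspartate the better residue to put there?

The standard choice is the nearest match, glutamate, but matching the side chain overlooks the backbone. Thiol addition leaves mixed D and L forms and might alter the loop's conformation. Yeast supplies only L, so your gain may vanish. Evidence for such losses is limited, so test yours directly. Assay the unmodified DARPin, the adduct and the glutamate variant side by side across concentrations, along with glutamate variant given the full chemical treatment to detect processing effects. Plan on chemical production unless the encoded variant inhibits equally well and in the same way.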